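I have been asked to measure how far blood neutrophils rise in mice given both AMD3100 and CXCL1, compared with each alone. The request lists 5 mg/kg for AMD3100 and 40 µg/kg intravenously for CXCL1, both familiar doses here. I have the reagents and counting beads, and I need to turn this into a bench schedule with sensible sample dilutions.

My first instinct is to save handling with one injection, but our experience only covers these doses separately. Delivered at the same moment, they can kill mice quickly, normal controls included. So the first line of my schedule is AMD3100, a 20-minute timer, and then CXCL1, a sequence that has been tolerated. I have no grounds to shorten or reverse it.

How sure am I? Support is slight, mostly from irradiated marrow recipients, and experience elsewhere is mixed. It may not hold here, but waiting is cheap. I will check the spaced doses in a few animals by our routes, agree humane endpoints first, and stay at the cage after the second injection. Distress means I stop and rethink.

The comparison groups need vehicle at matching times. I will bleed before dosing, then one, two and three hours after injection two, recording absolute counts and each count divided by its own baseline.

The effects should roughly add, reaching 10 to 14 times baseline, at best about double one agent. An extra twofold dilution should cover that.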